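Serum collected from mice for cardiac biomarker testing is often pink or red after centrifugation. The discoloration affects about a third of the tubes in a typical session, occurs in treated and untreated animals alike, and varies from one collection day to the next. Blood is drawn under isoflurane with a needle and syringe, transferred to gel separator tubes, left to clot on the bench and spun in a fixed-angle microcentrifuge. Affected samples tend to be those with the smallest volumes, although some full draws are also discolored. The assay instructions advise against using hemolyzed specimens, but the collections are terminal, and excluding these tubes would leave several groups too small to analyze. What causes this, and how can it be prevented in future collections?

This is hemolysis, most likely from excess suction during the draw. Small samples fit that pattern, because a slow draw invites harder pulling, and mouse red cells rupture easily. In order of likelihood, I'd address these causes:

- Suction shears cells when the vessel or ventricle collapses. Use a 23 to 25 gauge needle and 1 mL syringe, pull gently, and rotate the bevel if flow stops. The vena cava often gives steadier flow and avoids troponin release from cardiac puncture.
- Forceful transfer could explain the discolored full draws. Remove the needle and run the blood gently down the tube wall.
- Handling can add damage. Let alcohol dry, clot for 30 minutes at room temperature, and spin promptly at the tube maker's settings.

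To find the step responsible, record the operator and draw difficulty, and split a few easy draws between your usual and gentle handling. If only the usual half is red, the damage happens after collection. If both are clear, suspect the difficult draws. Should it persist, try lithium heparin plasma, provided your assay accepts it.

For existing samples, grade the color and spike red cell lysate into a clear serum pool containing your biomarker. This shows how much hemolysis the assay tolerates and may rescue the pink tubes. Report results with and without affected samples.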